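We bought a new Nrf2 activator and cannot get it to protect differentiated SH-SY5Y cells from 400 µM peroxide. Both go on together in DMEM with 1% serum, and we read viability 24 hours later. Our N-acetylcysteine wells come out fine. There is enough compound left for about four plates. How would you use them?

I would use them to compare media. Yours can obscure rescue that Neurobasal reveals even without pretreatment, and N-acetylcysteine won't alert you because it works in either. First, use compound-free plates to find equally injurious peroxide doses in your DMEM and in phenol red-free, serum-free Neurobasal-A plus 0.4% antioxidant-free B27, always changing medium a day before exposure. Then give closely spaced, nontoxic activator doses together with peroxide in both. This effect has little independent support, so include 5 µM carnosic acid to see whether it holds in your hands.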